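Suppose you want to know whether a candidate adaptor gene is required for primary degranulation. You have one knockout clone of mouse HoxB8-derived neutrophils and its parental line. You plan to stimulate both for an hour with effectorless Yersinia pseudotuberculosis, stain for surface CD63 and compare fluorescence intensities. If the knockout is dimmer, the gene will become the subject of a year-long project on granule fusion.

Surface CD63 after stimulation reflects both where the cells started and how much they added, and a knockout can change either.

**1. Would a dimmer knockout show that the gene is required?**

It would not. Cells lacking SYK, BTK, PLCγ2 or SLP-76 are dimmer both at rest and after stimulation, yet their fold rise matches or exceeds that of controls. Include unstimulated wells for each line. Calculate stimulated divided by resting intensity, and also stimulated minus resting intensity. You need both, because a line that starts half as bright and rises by the same factor adds only half as much signal.

**2. What should you do if the resting levels differ?**

Stain permeabilized cells for total CD63, checking that parental cells read clearly above background. A similar or higher total in the knockout then rules out a shortage of the protein. Confirm the resting shift in an independent knockout, since one clone can mislead.

**3. What would justify a claim about release?**

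Check CD63 against a granule cargo. The two can disagree: the effector YopH blocks myeloperoxidase (MPO) release in these cells while only about halving the CD63-positive fraction. How much of that gap survives when dose and assay wells are matched is uncertain, and MPO's modest rise could leave some release undetected.

Assay MPO in the supernatants of the very wells you stain, with and without bacteria, in three independent experiments. For each readout, calculate the defect as 1 − (knockout increase / parental increase). If the defects agree, CD63 is adequate for this comparison. If they differ by more than noise, measure elastase too and judge by the cargo. Commit to the project if the release defect holds in independent knockouts, and do not commit on dim staining alone.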